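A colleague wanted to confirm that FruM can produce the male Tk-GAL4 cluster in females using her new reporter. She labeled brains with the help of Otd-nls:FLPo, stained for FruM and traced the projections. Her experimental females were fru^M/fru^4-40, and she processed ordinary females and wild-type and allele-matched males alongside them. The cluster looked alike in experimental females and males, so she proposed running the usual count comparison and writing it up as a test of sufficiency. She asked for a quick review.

A hasty verdict that these females underreport FruM's effect would be wrong, and would cost her weeks of needless crosses. That concern arises when fru^M sits opposite a wild-type allele, which leaves the cluster incompletely specified. Labeling with the hypomorphic fru^FLP would also complicate the reading. Her females already carry fru^M over the deficiency, and her recombinase lies outside the locus. She should compare counts per hemibrain by ANOVA with Tukey's test and read male-like numbers and projections as evidence that FruM suffices for this anatomy.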